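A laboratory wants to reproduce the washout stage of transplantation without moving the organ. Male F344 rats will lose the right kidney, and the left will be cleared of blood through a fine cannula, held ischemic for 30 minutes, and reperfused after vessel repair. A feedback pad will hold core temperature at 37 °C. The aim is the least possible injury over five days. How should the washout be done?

The familiar concern, that chilling an organ will chill the whole animal, is covered by the feedback pad.

Less obviously, removing blood means choosing what the cells will live in while their energy runs down. Starved cells lose control of their salt and water, so a liquid that is harmless during normal circulation may become damaging, even when cold.

The convenient choice here would be saline from the refrigerator. It would surround the tubules with unbuffered sodium chloride as their pumps slow, and probably promote swelling. The resulting injury could be mistaken for an unavoidable cost of washout.

In fact, cold saline can do more lasting harm than leaving the kidney warm and unflushed. Half an hour of clamping alone produces necrosis that clears by about day 5, when saline-flushed kidneys can still be necrotic and working poorly. Saline is about as damaging at 15 °C as at 4 °C. A preservation solution causes less injury, and does best at the lower temperature.

Flush, therefore, with histidine-tryptophan-ketoglutarate solution at 4 °C. Published experience is mixed, so verify the choice in a pilot against saline under identical surgery, with shams, a clamp-only group and an unflushed vessel-repair group. Match the ischemia times, measure creatinine and urea at baseline and on days 1, 3 and 5, and score necrosis on those postoperative days, expecting the clearest separation on days 3–5.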